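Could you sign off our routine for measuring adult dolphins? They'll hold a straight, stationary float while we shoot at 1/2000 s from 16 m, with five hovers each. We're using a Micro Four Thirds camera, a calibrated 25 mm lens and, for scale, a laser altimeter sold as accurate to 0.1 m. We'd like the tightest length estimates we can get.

Motion blur is what people usually ask about, and your shutter speed takes care of it. I'm more concerned that every result is proportional to one fairly small reading. An instrument's absolute error often stays about the same as the reading shrinks, so small readings pass on big percentage errors.

For you that reading is the 16 m. Being out by a third of a metre changes a length by 2%, in either direction. Averaging five hovers helps, but your intervals would still be needlessly wide.

And a third of a metre is realistic. Judging from the scatter such rigs produce, effective height error is probably 0.3–0.4 m, because tilt and bad readings over water add to the advertised figure. You have pixels to spare, so change the height to 45 m if your permit allows. Expect about the same mean accuracy with a third to a half of the spread. Keep the five hovers, correct for tilt, smooth spikes from the log, and confirm on the first flight that you can still mark the rostrum tip and fluke notch.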